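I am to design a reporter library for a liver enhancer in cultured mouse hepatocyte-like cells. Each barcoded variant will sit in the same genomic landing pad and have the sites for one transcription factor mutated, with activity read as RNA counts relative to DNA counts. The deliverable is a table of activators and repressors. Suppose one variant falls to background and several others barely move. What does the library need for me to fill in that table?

I should add double mutants, pairing each silencing mutation with mutations in a candidate repressor's sites. I'll choose factors that are present in these cells and repress elsewhere, even if their single mutants look dull.

My reason comes from fly embryo reporters of the even-skipped stripe 2+7 enhancer. Mutating predicted Caudal sites eliminates stripe 2, mutating Hunchback sites weakens it slightly, and mutating both brings it back. The sequences at the Caudal sites keep Hunchback from repressing. A table built from single mutants would list two activators and miss the repression altogether.

That behavior isn't established for my liver enhancer, but my counts alone can't separate a lost activator from a released repressor. So I need four values from the landing pad: wild type, each single and the double. If the second mutation revives the silent variant without raising the otherwise intact enhancer, I'll infer that the first sequences block repression. If it raises both, ordinary repression could explain the rescue.

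Until those counts are in, the table will say "required for expression."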